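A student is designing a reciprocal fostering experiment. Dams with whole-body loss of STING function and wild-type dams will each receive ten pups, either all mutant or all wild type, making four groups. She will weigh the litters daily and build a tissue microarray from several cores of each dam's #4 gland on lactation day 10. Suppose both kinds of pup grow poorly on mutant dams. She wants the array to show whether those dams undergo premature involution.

Question 1. If the mutant cores have normal involution markers and strong β-casein, what can she conclude?

She can conclude only that the sampled #4 tissue shows no sign of involution. In fostering STING mutants, #4 has smallish alveoli and normal markers on day 10, while the same dam's thoracic #3 glands are shrunken and involuted. Extra cores from #4 cannot reveal this. Strong β-casein also occurs alongside poor growth, so it does not demonstrate milk delivery.

Question 2. How should she collect and analyze the tissue?

She should match foster pups for age and weight, log deaths and suckled teats, and replace lost pups. In all four groups, she should remove both #3 and #4 and inspect the three remaining pairs. The glands go separately into chilled 4% paraformaldehyde overnight. Before coring, she should assess alveolar loss on whole H&E sections. She should then stain the array for pSTAT3, cleaved caspase-3 and pSTAT5, after 5 minutes of pressure-cooker retrieval in 10 mM sodium citrate, pH 6.0. Alveolar loss with a rise in the first two and a fall in the third counts as involution.

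Cores should be averaged to one value per position per dam. She can then compare dam genotypes at each position, allowing for pup genotype. A regional claim requires showing that the within-dam difference between positions depends on the dam's genotype.

Question 3. If only #3 regresses, has she explained the poor growth?

She has found a probable contributor, although failing pups could themselves bring on the regression. Sampling on days 1–2 helps establish whether regression comes before the weight deficit and any teat disuse, which matters because pups also leave teats that are already dry. Virgin and late-pregnant #3 glands help show whether the tissue developed properly to begin with. She should put both positions on the array now and reserve animals for those earlier stages.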